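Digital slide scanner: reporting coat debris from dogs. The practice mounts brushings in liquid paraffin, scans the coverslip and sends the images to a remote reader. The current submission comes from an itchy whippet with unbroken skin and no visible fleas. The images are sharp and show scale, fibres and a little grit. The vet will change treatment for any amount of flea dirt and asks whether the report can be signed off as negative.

Do not sign off yet. A lone fragment can hide among debris on screen, just as it does through an eyepiece. On wet paper, its blood spreads into a visible halo.

Collect fresh brushings without crusts and halve them dry. Scatter half on white blotting paper, add three drops of water, leave to dry for ten minutes, then tap clean. Mount and scan the rest. Report flea dirt for either a reddish halo or a characteristic particle. This advice is extrapolated from ordinary microscopy, so track how often paper catches what your scanner misses.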